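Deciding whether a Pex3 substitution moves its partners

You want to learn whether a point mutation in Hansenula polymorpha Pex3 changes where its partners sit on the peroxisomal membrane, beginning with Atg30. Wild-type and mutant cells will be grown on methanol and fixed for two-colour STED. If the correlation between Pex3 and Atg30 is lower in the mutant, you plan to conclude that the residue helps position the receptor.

A lower r could also mean less Atg30 on the membrane. Even Halo-tagged, Atg30 is faint and sparse in STED, enough for general location, and a greater share of noise lowers correlation without any redistribution.

In both strains, start with Pex3-Halo imaged by STED and Atg30-GFP imaged confocally at the same time. Correlate smoothed profiles along circles fitted to the rings, which tests co-distribution at confocal resolution only. Record Atg30 intensity for every organelle, and compare both intensity and r between strains before assigning the residue a positioning role.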